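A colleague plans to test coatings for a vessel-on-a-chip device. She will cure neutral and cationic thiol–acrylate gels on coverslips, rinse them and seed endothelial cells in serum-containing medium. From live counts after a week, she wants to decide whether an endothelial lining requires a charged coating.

Handling after curing can create an apparent need for charge. With one glioblastoma line in serum, dialysis plus ethanol raises week-old cultures on neutral thiol–acrylate gels roughly tenfold in live count, matching highly charged gels. Endothelial cells remain an open case, so she should check.

She should seed every coating, neutral included, in two forms together: rinsed only, and dialyzed in water for several days, soaked for an hour in 70% ethanol, then washed. If the gap persists, she can report that it survives treatment. If it closes, she should treat all coatings and regard charge as optional.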